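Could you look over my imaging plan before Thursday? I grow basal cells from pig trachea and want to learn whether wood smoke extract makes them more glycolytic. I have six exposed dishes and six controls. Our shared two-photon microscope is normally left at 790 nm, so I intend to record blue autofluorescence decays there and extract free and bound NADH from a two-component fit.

Retune to 720–750 nm first. Airway basal cells contain abundant keratin, whose interference grows sharply from around 780 nm. Its blue, roughly 1.5 ns emission overlaps mitochondria and can masquerade as bound NADH despite clean residuals.

Next, scan 725–810 nm in your cells and in fibroblasts. A lifetime climbing toward 1.5 ns only in yours suggests keratin, so image below that climb. Some contribution may remain, so blot for smoke-induced keratin changes and, if possible, compare keratin 5 knockdown with non-targeting siRNA. Label the resulting free-to-bound ratios as apparent.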